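If neurons in a mouse's dentate gyrus grew more active over weeks of training, I'd be tempted to call it learning. Apparently the calcium indicator could be responsible. Slow, sensitive versions expressed at high levels raise these cells' excitability, even to the point of seizures, perhaps through calcium buffering. What I take from this is that a reporting molecule can generate the very finding one hopes for.

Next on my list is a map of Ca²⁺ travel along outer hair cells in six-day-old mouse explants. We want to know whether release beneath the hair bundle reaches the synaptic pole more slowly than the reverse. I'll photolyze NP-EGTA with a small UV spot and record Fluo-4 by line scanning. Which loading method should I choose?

Once more the reagents grip the ion being followed, so an exciting result might be one I had created. The cage stands where the indicator stood, and a false directional barrier would be my false learning. A basal whole-cell pipette would wash out native buffers and keep delivering fresh chelator, probably absorbing signals as they approached. Baseward travel can then appear half as fast as the return trip.

The imagers can lower their dose, but my trouble probably also lies in having a reservoir attached, and moving it to mid-cell would leave it in the path. I'll keep the cells intact and accept uncertain concentrations. That means NP-EGTA AM and Fluo-4 AM at 20 µM apiece in DMEM, with 250 µM sulfinpyrazone, for 40 minutes at 37°C. After three rinses in L-15, I'll immediately flash unpatched cells, pairing opposite directions by loading batch and response amplitude.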